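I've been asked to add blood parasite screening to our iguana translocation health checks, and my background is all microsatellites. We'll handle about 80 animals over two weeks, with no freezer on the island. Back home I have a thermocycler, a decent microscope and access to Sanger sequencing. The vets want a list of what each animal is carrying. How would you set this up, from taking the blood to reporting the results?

I'd pair smears with PCR, since Sanger alone can miss mixed infections. Take 0.2 ml from the ventral tail vein, immediately make three thin smears, air-dry and fix in absolute methanol that day. Put 50 µl into 1 ml of 95% ethanol, which keeps without freezing.

At home, stain with 10% Giemsa for 30 minutes. Scan at low power for microfilariae, then count parasites per 10,000 erythrocytes under oil.

Screen everyone with hemogregarine 18S primers (HepF300/HepR900) and nested haemosporidian cytochrome b PCR, using 20 to 50 ng DNA, positive controls and blanks. Sequence positives both ways, since these primers also amplify other organisms, and clone mixed products. HepF300/HepR900 can favour Schellackia or Lankesterella, hiding Hepatozoon behind a clean trace. If you read either, retest with hemogregarine-specific primers (HEMO1/HEMO2), leaving Hepatozoon undetermined meanwhile unless the smear shows gamonts.

Report each animal's microscopy, parasitaemia and genus or lineage, calling negatives "not detected". Agree beforehand which findings would stop a move, because hemogregarines are often incidental.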